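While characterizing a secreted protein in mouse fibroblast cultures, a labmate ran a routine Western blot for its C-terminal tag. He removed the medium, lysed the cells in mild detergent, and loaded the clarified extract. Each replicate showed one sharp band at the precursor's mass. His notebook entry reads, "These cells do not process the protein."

**Review:** That conclusion assumes any fragment would have reached the gel. In fly embryos, Slit's C-terminal fragment appears near 80 kDa without collagenase in some labs, but near 40 kDa mainly after digestion in others. The discrepancy is unexplained, and his protein needs its own checks. Before claiming absent cleavage or degradation, he should inspect all plausible sizes, probe the N terminus, and blot the medium and a hot SDS extract of the pellet. He should then test for matrix retention by comparing cells with and without collagenase, confirming that the enzyme itself does not cut the precursor.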